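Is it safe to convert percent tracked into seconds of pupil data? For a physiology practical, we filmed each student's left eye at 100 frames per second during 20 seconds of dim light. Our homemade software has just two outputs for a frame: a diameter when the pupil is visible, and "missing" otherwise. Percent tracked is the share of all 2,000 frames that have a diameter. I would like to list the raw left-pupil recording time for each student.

Yes, multiply the tracked fraction by 20 seconds. A score of 95% means 19 seconds of measurements.

This conversion fails with figures such as the tracking ratio in SMI's BeGaze, where anything labeled a blink escapes being counted as lost and lengthy dropouts can receive that label. Your software has no blink category. Whenever the pupil disappears, for whatever reason, the frame is missing and the score falls. The score also refers to the very eye you are reporting, so it already is your coverage, and you can fill in your table.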